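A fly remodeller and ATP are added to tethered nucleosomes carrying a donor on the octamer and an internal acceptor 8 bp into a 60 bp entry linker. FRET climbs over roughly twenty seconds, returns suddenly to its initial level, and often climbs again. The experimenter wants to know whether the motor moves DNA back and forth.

FRET reports distance, whatever changes it. Here, sliding beyond 8 bp forces the acceptor into the tightly wrapped core. If it resists entry, DNA advances and slips back. Failed attempts thus predict the same sawtooth as reversal.

However, obstruction also predicts less finished product. The deciding test is therefore a native sliding gel comparing this exact construct with unlabelled and exit-labelled versions, with linkers and conditions matched. Compare band positions and calculate:

fraction shifted = product intensity / total nucleosome intensity.

Binding also changes distance, and can supply about half the rise with equally frequent resets. It follows that four recordings are needed: nucleosomes alone, with enzyme, with enzyme plus non-hydrolysable analogue, and with enzyme plus ATP. Compare peaks and reset frequencies within one labelling class, excluding blinking and bleaching. Only the excess over controls belongs to hydrolysis.

If labelling impairs sliding, resets cannot establish bidirectionality, so measure steps with an exit dye. If sliding is normal and resets need ATP, reversal remains plausible. Evidence for obstruction is thin and mixed across labs, so test each system.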